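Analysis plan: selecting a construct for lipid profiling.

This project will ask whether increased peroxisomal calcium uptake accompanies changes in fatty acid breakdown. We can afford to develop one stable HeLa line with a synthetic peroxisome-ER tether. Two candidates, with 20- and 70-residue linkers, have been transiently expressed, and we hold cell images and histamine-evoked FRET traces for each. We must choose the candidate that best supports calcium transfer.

Selection will wait until both candidates and a non-bridging control have been tested under control and ACBD5 siRNA, with depletion confirmed by immunoblot. Native contacts can make a tether that cannot rescue uptake look adequate. We will test the construct-by-depletion interaction across independent transfections.

Because linkers can alter targeting and organelle position, we will compare cells with similar tether signal on peroxisomes and similar peroxisome-to-nucleus distances. Total expression cannot substitute for these. We will favor reproducible rescue, without crediting spacing. This matching is unvalidated, so we will also report unmatched results.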